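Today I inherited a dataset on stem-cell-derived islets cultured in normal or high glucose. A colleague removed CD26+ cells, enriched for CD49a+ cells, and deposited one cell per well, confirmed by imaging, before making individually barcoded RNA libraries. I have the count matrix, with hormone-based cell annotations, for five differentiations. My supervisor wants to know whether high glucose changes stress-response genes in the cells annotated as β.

Each column of this matrix comes from one cell, lysed in its own well and tagged with its own barcode. The beads determined which cells were available, but each cell's transcripts determined its label.

I would be more cautious with a pooled lysate. CD49a capture can bring δ cells along, and their RNA would then pass for β-cell RNA. That does not happen in everyone's hands, so a bulk experiment would need its own insulin and somatostatin cell count. Here, the cells were never lysed together. Any δ cell that came through occupies a separate column and falls outside my β subset, so I have no reason to request more staining.

I will follow the standard analysis. After filtering poor libraries and reviewing the annotations, I will sum the β-cell counts for each differentiation and glucose condition. Then I will test the glucose effect with differentiation as a blocking factor and correct for multiple testing. I can attribute the resulting changes in stress genes to β cells.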